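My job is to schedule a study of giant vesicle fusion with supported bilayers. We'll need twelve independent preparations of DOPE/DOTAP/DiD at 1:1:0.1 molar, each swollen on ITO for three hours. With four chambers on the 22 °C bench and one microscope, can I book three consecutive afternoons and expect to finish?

That arithmetic assumes that every chamber delivers, under conditions that ignore one ingredient. When a label is a substantial fraction of an assembly, it can change the temperatures at which that assembly holds its shape. Repeating the preparation then just repeats the failure.

Our dye, near 5 mol%, lets neighbouring bilayers connect at bench temperature, probably preventing them from swelling apart. I would spend three bookings on twelve preparations with essentially no usable vesicles.

The schedule has to be built around swelling at 3 ± 1 °C, where the full mixture is lamellar as well as fluid. I'll find out how many chambers we can keep that cold for three hours, and reserve pilot days to step the amplitude above our DOPC value. I'll book the microscope once cold runs reliably give sedimented vesicles, dividing twelve by our daily cold capacity and allowing 30 minutes at 20 °C for settling before each session.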